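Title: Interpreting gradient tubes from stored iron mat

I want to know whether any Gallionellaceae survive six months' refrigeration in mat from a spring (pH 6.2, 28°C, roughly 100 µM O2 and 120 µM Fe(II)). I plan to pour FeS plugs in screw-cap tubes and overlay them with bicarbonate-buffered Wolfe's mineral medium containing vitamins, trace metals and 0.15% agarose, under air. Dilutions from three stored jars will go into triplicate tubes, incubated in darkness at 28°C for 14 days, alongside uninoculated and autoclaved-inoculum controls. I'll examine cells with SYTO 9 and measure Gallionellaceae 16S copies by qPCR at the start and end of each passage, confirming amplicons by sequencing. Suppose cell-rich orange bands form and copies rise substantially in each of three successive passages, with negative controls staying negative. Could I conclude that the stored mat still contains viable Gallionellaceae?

A cell leaving six months of refrigeration must recover, find both oxygen and ferrous iron, and divide before it can register in this test. The tubes offer a reasonable chance of that. Their temperature matches the spring, and iron diffusing upwards meets oxygen diffusing downwards, allowing growth at a suitable depth in the soft agarose. Air exposure during transfer, an imperfect pH or a long lag could prevent recovery, but these would weaken a negative result without undermining the positive one described.

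Orange bands alone would be ambiguous, because iron oxidizes chemically and old mat minerals can accelerate the reaction. SYTO 9 also stains dead cells, and other iron oxidizers or heterotrophs could populate a band. The uninoculated and autoclaved controls address the chemistry, while the sequence-confirmed qPCR ties the increase specifically to Gallionellaceae. They need not dominate the band or cause its colour for the conclusion to hold.

DNA from dead Gallionellaceae could persist on iron oxides and travel with the inoculum. However, it would be diluted at each transfer and could not multiply. Sampling a concentrated band, or a change in extraction efficiency or iron inhibition, might create one apparent rise, but would be very unlikely to sustain substantial gains through three successive passages. Contamination from medium or handling should also appear in the negative controls.

The cells measured at the end will be descendants selected by culture, and may differ considerably from the stored population. That would matter for claims about the surviving fraction, community composition or activity in the refrigerator. The question here is only whether any remained capable of growth, and living descendants establish that.

Go ahead as planned. Repeated increases in confirmed Gallionellaceae copies, with cell-rich bands and clean controls, would show with high confidence that viable members remained in each jar yielding that result. The risk of mistaking mineral deposition or leftover DNA for survival is low.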